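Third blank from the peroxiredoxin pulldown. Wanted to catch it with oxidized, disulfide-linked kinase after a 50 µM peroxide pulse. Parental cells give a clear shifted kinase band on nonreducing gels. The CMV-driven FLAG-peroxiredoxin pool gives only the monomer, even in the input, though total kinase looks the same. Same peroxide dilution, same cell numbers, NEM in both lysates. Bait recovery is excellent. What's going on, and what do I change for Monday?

Your overexpressed peroxiredoxin is probably scavenging the pulse before the kinase oxidizes. The complex is already absent from the input, so leave the pulldown alone.

For Monday:

1. Compare inputs from both lines at 50, 100, 250 and 500 µM for 2 and 5 minutes. Rescue at higher doses supports scavenging, though these can hyperoxidize the bait.
2. Add a 30-second point in case the intermediate resolves faster, quenching with 50 to 100 mM NEM before lysis.
3. Pull down endogenous peroxiredoxin from parental cells at 50 µM, or pull down the kinase and blot for peroxiredoxin. This is your best shot.

If no dose restores the band, the tag may be disrupting the relay, so compare untagged protein. Longer term, use near-endogenous expression, with a resolving-cysteine mutant to trap the intermediate.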